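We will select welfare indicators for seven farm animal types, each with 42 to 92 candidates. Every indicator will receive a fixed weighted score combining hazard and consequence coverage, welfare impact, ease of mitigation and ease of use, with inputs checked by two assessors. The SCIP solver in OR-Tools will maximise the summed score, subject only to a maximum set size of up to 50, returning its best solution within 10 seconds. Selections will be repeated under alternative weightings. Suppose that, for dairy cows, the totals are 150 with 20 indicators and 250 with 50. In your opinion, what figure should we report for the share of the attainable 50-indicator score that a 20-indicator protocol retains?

Your ratio compares two solver runs, so I would first ask whether they differ in anything besides set size. Both have ten seconds, but there can be far more ways of choosing 50 indicators than 20. If the larger run stopped short of its optimum, the error would not cancel, and the retained share would look too high. To move it from 60% to 55%, the true denominator would need to be about 273.

That is very unlikely with your model. Each indicator has a fixed score, the scores simply add, and the only constraint is a count. The optimum is therefore the highest-scoring 20 or 50, provided their scores are positive. The linear relaxation already has a whole-number optimum, so SCIP has no need to explore the combinations and should finish in a fraction of a second. Sorting the scores in a spreadsheet will reproduce the answer. Your totals also fit this structure, with the first 20 averaging 7.5 and the next 30 about 3.3.

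The other difference is that the larger set probably contains more indicators covering the same hazards and consequences. Fixed scores give credit for each repeat, so this would not cancel if you described the ratio as the share of distinct welfare problems covered. You are asking about the score itself, however, and that is defined identically in both runs. Just take both totals from the same weighting, since changing individual weights does not rescale them equally.

I would report 60%, from 150 divided by 250. You could write that, for dairy cows under the stated weighting, the best 20-indicator protocol retains 60% of the summed score attainable with 50 indicators, while using 40% as many. Give the range across your alternative weightings alongside it. The time limit does not call for any correction.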